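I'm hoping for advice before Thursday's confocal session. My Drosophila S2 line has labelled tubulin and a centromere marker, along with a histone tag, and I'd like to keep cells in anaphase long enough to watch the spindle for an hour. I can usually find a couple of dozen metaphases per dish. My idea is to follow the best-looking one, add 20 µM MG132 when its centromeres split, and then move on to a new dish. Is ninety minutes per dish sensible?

Allow at least two hours from dosing, and use all those metaphases together. Waiting for centromeres to split works in the human lines U2OS and RPE1, but MG132 takes around 30–60 minutes to act in S2 cells. Your chosen cell would leave mitosis first.

Put every metaphase into a multipoint list, with no preference for those nearest separation. Run through the list once, add the drug to 20 µM immediately, and do not wash it out. Keep looping about every five minutes for at least an hour, even if the first cells divide normally.

The cells you want are those whose centromeres split about 30–60 minutes after the drug went in. Increase their frame rate if needed, and drop cells that remain in metaphase beyond that period. Confirm that the chromatids stay condensed and nuclei fail to reform long after untreated cells finish. Measure the midzone only before any return to a metaphase-like layout.

I can't promise a yield, and the timing has only modest support, so use Thursday to check which onset times lead to arrest.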